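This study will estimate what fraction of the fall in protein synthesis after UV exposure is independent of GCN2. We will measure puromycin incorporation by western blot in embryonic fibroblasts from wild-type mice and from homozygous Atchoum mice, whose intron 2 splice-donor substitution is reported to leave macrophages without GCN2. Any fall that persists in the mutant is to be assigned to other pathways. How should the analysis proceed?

Base the estimate on fibroblasts carrying the exon 12 deletion, Eif2ak4^(tm1.2Dron), which show no GCN2. Despite the macrophage report, Atchoum fibroblasts contain GCN2 protein with or without UV. Its activity is uncertain, so a response that persists in them cannot simply be credited to other pathways.

First blot for total GCN2 in both mutants, untreated and irradiated, beside serial dilutions of wild-type lysate. Then divide the percentage fall in synthesis in deletion cells by that in wild type. Atchoum might give a similar ratio, but report the deletion's value as the GCN2-independent fraction.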